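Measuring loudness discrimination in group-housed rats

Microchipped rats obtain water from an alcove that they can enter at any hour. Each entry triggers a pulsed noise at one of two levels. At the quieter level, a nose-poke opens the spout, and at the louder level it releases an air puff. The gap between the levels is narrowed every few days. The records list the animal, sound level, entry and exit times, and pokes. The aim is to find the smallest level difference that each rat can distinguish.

The natural first attempt is to score every entry without a poke as a decision to withhold. However, many brief entries are probably not attempts to drink. Counting them inflates false alarms (withholding to the safe sound), compresses d′ and makes the threshold too large.

Before scoring, plot safe-visit durations with and without pokes, preferably from before punishment began. If there is a sharp early peak containing almost no pokes, place a cutoff just beyond it. Otherwise, keep every visit. Remove all visits below the cutoff, whatever the sound or response, and retain longer pokeless ones.

For each rat and level difference, calculate (pokeless visits + 0.5)/(visits + 1). Punished visits give H, and safe visits from the same days give F. The threshold is where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.

Report filtered and unfiltered thresholds, because a quick exit can also be real avoidance. Try neighbouring cutoffs too. Exclusion should mainly lower F, so distrust it if H collapses.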